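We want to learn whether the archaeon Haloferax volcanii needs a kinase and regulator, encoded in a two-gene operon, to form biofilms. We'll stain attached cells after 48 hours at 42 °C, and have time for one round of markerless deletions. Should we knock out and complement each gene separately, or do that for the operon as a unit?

The options differ in whether any of the apparatus survives, and a partial lesion can be worse than a complete one because what survives misbehaves. A protein missing a few phosphorylation sites can jam inside a complex, yet work normally with the whole cluster replaced, probably because it then binds less tightly.

Your separate knockouts would each leave an isolated signalling protein that might hinder attachment, making an unnecessary system look necessary. That's conjecture for Haloferax, but bacterial single mutants can share a defect absent from the double, and complementation can't reveal this because it ends the isolation.

Delete the operon, leaving no functional domains, and complement with both genes at near-native expression. Conclude that biofilms need the system only if that strain shows a defect which the pair repairs.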